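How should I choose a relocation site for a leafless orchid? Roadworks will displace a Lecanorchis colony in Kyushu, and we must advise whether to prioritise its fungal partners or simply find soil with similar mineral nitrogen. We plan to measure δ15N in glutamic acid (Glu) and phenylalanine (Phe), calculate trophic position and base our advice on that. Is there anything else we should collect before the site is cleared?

Yes, collect the autotrophs growing beside it while you still can. Your calculation will probably give about 1 or less, which could wrongly persuade the engineers that mineral nutrients are enough. Orchids living wholly on fungi have elevated δ15N in both Glu and Phe, by roughly 10‰, or towards 15‰ with ectomycorrhizal associates. Because trophic position relies on the difference between the two, that elevation drops out.

Place a 2 × 2 m plot around each of several orchids. Sample stems without fungal colonisation, since roots may dampen the Phe signal, and take several autotrophs per plot. For each amino acid in turn, find ε by subtracting the plot's mean autotroph δ15N from the orchid's value.

If both results clearly outstrip the variation among neighbours, they are consistent with fungal nitrogen, although they don't establish that it is delivered in organic form. Small or one-sided enrichment needs repeating with matched tissues. For evidence of fungal carbon, compare bulk δ13C with the same neighbours, which is also less work.

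Put both ε values in your advice, and prioritise a site that supports the orchid's fungi and their host trees.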